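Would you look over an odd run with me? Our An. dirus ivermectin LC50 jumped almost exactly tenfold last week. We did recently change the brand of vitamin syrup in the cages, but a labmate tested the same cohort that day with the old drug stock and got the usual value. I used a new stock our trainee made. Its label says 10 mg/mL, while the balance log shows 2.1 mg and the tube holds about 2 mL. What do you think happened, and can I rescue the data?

The new stock is almost certainly about ten times too weak. Dissolving 2.1 mg in 2 mL gives 1.05 mg/mL, which would inflate your apparent LC50 about 9.5-fold. The trainee probably added 2.1 mL of solvent instead of 0.21 mL. Your labmate's normal result with the same cohort effectively clears the syrup.

You can probably rescue the run. Ask the trainee what volume went in, and check the notebook and which pipette was used. If it was 2.1 mL, divide every concentration, the LC50 and its confidence limits by ten. If it was 2.0 mL, multiply them by 0.105. The slope stays the same. Take that factor from the preparation record, rather than from what restores your usual value, and check that controls were acceptable and the doses still bracketed 50% mortality.

To confirm, make a fresh stock and test it alongside the suspect one, diluted according to its corrected strength. HPLC or UV absorbance near 245 nm against the old stock, with matched solvent blanks, is quicker if available. If you can't establish the concentration, keep the run as range-finding and repeat it.

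Meanwhile, quarantine the tube, flag other assays that used it, and document the correction alongside the original values. Putting the actual mass and solvent volume on future labels makes this slip easy to catch.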